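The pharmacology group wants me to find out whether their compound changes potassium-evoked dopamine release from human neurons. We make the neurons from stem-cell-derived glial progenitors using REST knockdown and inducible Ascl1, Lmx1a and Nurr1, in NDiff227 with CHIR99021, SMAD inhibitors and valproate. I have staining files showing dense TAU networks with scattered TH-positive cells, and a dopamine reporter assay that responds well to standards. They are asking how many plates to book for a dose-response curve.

I cannot size this experiment until the wells contain enough dopamine-producing cells. Those TAU networks only establish that we made neurons. With so little TH, a flat curve could simply mean there was hardly any release to alter.

The likeliest fix is the medium. Unlike fibroblasts, glial progenitors reach roughly ten times the TH efficiency when NDiff227 is replaced by B27/Neurobasal and the whole cocktail, above all CHIR99021, is withheld.

I will induce with 2 µg/mL doxycycline from the day after transduction onward, leaving glial medium for the new base on day 3. Trophic support remains GDNF at 2 ng/mL, NT-3 at 10 ng/mL, LM22A-4 at 2 µM and dibutyryl-cAMP at 0.5 mM. As the recipe is not widely replicated, I will check it against ours in independent batches, using day-14 TH counts, TH/TAU fractions and DDC.

Around day 21, I will measure evoked release and use its variability to set the plate number. My report will describe immature neurons among dividing glia, documented with Ki67 and GFAP.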